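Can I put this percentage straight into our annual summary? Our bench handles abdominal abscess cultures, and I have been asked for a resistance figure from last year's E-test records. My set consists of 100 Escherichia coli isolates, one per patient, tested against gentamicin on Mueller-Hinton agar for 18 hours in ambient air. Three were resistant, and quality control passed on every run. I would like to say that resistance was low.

Most people would divide three by 100 and attach a confidence interval, and that is right here. Extra work is needed when strips are used to test penicillin against fastidious anaerobes or anaerobically grown Capnocytophaga, because readings can run low and susceptible results need checking by agar dilution. Abscesses often contain such anaerobes, but you tested another drug against E. coli growing rapidly in air, so that concern does not carry over. Report 3% (95% interval roughly 1% to 8%), state your method and breakpoint, and call it low.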